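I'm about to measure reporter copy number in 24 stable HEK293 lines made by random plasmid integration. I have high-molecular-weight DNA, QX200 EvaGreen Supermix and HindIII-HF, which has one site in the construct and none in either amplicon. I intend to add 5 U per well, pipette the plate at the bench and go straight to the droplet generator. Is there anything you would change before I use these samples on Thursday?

Yes, I would hold the assembled reactions at 37 °C for 15 minutes before making droplets. At bench temperature, HindIII-HF can leave most DNA uncut in that supermix. Random integration often creates tandem arrays, and an unbroken array registers as one molecule, so your highest-copy lines could look quite ordinary.

That advice rests on one laboratory's experience with one formulation, so check it on Wednesday. Using spare DNA, prepare a pair of 22 µL reactions with about 140 ng of DNA, 5.5 U of enzyme and 1× supermix. Incubate for 15 minutes, one warm and one at room temperature. Compare them by agarose electrophoresis with undigested DNA and a normal digest in HindIII-HF's own buffer. You want the condition whose smear resembles the normal digest. Should both fail, digest your samples beforehand and dilute them into the mix.

On Thursday, include blanks with and without warming to see whether it adds positives. Also run a predigested aliquot of a multicopy line. Its copy number should match the in-mix result, since a smear alone can conceal repeats that remain joined.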